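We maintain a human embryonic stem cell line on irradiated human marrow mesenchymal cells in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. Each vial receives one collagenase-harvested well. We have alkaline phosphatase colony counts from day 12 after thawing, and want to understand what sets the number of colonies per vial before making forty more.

Each colony starts from a surviving unit, so colonies per vial ≈ units frozen × probability that a unit grows. Clumps supply few units. Dissociation supplies far more, which can outweigh poor individual survival. This plausibly explains why single cells can yield more on these feeders.

Therefore, disperse a well with Accutase, strain, and freeze in your usual DMSO medium. Thaw onto mesenchymal feeders without bFGF, which lowers recovery here.

Evidence is limited, so first freeze matched wells both ways. Compare mean colony count divided by the fraction of a harvested well seeded.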